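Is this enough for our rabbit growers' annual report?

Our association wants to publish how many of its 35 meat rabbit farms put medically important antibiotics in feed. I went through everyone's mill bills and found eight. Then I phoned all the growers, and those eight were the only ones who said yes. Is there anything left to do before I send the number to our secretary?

Best answer: Yes, contact their vets. Any premix a clinic sells directly is absent from mill bills, and growers can easily leave it out on the phone, so your two checks share a blind spot. With permission, get prescriptions and sales from every practice involved, and see whether each prescription was filled by a mill, by the clinic or never. Add any further buyers to your eight. Cattle counts can fall short by roughly half, though that is tentative and may not carry over to rabbits. Unless mills are your only suppliers, publish "at least eight" until you have checked.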